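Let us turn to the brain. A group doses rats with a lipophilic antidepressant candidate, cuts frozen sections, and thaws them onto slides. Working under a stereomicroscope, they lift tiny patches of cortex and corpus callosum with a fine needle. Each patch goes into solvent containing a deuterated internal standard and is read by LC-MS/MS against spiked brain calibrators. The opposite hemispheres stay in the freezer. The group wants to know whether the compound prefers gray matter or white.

Each of these numbers comes from a sliver of tissue that was cut, warmed, and left in the air before it met the internal standard. Any drug lost by then goes unrecorded, as does drug that stays bound during extraction. Spiked calibrators skip that history too. Gray and white matter need not give back the same fraction, so the richer tissue can look like the poorer one, and do so in every rat.

That is why you need those other hemispheres. Dissect both tissues by hand, homogenize them conventionally, and assay them. For each rat, divide the needle-sample concentration by the matching homogenate concentration. The geometric mean of those ratios is the relative recovery, f. You must have one f for gray matter and another for white, because a pooled factor would leave the comparison untouched.

Now multiply the raw white-to-gray ratio by f(gray) / f(white), carrying forward the uncertainty in both. If the factors match, your original ratio stands. Until you know, you can say only that the drug reaches both tissues.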